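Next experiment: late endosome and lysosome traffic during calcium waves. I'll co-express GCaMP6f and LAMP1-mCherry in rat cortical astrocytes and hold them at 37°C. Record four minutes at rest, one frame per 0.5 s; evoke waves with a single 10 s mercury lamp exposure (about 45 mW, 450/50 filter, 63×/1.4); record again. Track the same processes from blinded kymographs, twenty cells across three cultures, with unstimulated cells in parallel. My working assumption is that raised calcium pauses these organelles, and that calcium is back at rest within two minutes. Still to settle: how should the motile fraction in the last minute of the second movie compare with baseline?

The final minute falls three to four minutes after the pulse, at least a minute after calcium is assumed to have recovered. Paused organelles remain in the cell, and their motors should be able to resume within seconds to tens of seconds.

Lasting photodamage could prevent that. The pulse delivers 0.45 J, or roughly tens of watts per square centimetre across the field. This is strong illumination, but comparable to a brief period of bright widefield viewing. Tubulin and motors absorb little at 450 nm, so injury would be indirect, through reactive oxygen species. Damage sufficient to halt transport would probably also disturb calcium recovery, making it the less likely outcome here. Unstimulated cells cannot exclude it, but resumed movement would argue strongly against it.

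Organelles could also drop out of the count through bleaching. However, mCherry absorbs weakly in this band, and modest dimming affects moving and stationary puncta similarly. The parallel cells capture losses from imaging itself.

The motile fraction in the last minute should therefore be back near baseline and similar to that in unstimulated cells, following an early dip. It should be compared with a one-minute baseline window, because longer windows give organelles more chance to score as motile.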